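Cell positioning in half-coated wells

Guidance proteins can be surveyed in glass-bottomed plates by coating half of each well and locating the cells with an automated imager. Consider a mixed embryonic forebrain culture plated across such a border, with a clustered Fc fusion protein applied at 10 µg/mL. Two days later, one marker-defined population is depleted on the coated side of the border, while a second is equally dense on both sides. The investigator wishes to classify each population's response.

The depleted population establishes that the protein is active, but it cannot establish that the dose is adequate for every cell in the well. Holding a migrating cell in place may take more ligand than deflecting one. An even distribution should therefore be retested at about fivefold the concentration before it is classed as negative.

First, lay out standard and high doses on the same plate, here 10 and at least 50 µg/mL. For EphB1-Fc, precluster these with 30 and 80 µg/mL fluorescent anti-human IgG, respectively. The lower recipe serves for interneuron repulsion, while the higher is the starting point for striatal accumulation. Assign each dose Fc-only wells of equal molarity and antibody concentration.

Second, coat for 30 minutes at 37°C, then cover the whole surface with laminin and poly-L-lysine. Seed roughly 750 cells/mm² and fix two days later.

Third, have the software count somata by marker in bands on either side of the border. Merging populations can erase opposing responses. Convert the counts to densities, D, by dividing by band area, and compute preference as D_on/(D_on + D_off). Values below 0.5 indicate avoidance, and values above it indicate accumulation. Select a concentration that reveals both responses while control wells remain close to 0.5.

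Fourth, examine any population that is still uniform for a downstream signal, such as Src phosphorylation at tyrosine 418. Unequal signal across the border suggests that the cue is detected and supports a further increase.

Finally, test whether accumulated cells have actually stopped. Attraction and adhesion also enrich cells on a coating, so record their movement by time-lapse imaging. Manipulating the suspected pathway offers supporting evidence.

The fivefold margin is a guide with limited support. Some stop responses need no extra protein, and adsorption varies among surfaces, so each plate type and protein lot merits its own titration.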